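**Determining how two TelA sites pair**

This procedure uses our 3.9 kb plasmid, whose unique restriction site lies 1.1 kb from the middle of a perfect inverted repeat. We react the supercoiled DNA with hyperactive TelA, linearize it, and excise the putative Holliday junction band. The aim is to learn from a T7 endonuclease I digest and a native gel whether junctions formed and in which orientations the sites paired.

1. Label 1.1 and 2.8 kb as the likely main products. Despite the familiar picture of a junction splitting in two, these junctions largely separate into four arms, apparently cut on every strand. Even 3 units for 10 minutes at 30 °C can do this.
2. Confirm that those bands are absent from both untreated junction and nuclease-treated, unreacted linear plasmid. Telomere resolution or direct cutting of the site would give identical sizes. With clean controls, released arms support a junction.
3. Read orientation only from the weaker two-arm bands, since free arms retain no record of their partners. Products of 2.2 and 5.6 kb show that like arms were joined, whereas 3.9 kb contains one arm of each kind.
4. If these are too faint, titrate the enzyme down and take early time points. This may help, but the evidence comes from qualitative gels in one system, and the role of overdigestion is unsettled.
5. Test any centrally asymmetric replacement beside the original under identical conditions before adopting it. One asymmetric position makes little difference, and a site with three can give readable two-arm bands or mostly free arms.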